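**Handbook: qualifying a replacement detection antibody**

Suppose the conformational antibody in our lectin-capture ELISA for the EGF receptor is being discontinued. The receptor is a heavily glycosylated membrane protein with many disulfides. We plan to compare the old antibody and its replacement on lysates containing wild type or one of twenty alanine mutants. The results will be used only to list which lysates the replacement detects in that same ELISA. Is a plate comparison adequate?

It is adequate. A second format matters when retained binding is offered as evidence that a fold withstands mutation. In a viral glycoprotein of similar makeup, ELISA can pass mutants that look misfolded by flow cytometry of fixed, permeabilized cells. Our list concerns only the detection of solubilized, captured receptor, which the plate measures directly.

1. Titrate both antibodies on wild-type lysate and work in their linear ranges, because a plateau can obscure weaker binding.
2. Test both on aliquots of the same lysates in replicate wells, so that differences in expression affect them equally.
3. Put mock and wild-type lysates on every plate, because background and color development vary between runs.
4. Subtract mock and divide by the corrected wild-type signal for each antibody, which puts them on a common scale.
5. Record the values as binding in lectin-capture ELISA, so that later users know what was measured.

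Carry out the comparison without cytometry, and approve the replacement for the lysates it detects reproducibly.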